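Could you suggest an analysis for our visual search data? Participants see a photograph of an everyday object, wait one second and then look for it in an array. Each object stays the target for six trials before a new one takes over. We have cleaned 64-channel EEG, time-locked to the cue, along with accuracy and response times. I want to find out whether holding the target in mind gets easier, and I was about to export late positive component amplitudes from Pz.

Before exporting, find out which component your cues produce. Object photographs can fill the late positive component (LPC) window with a frontocentral negative slow wave. Repetition weakens it, pushing voltage upward, so LPC logic would suggest that the task gets harder. Pz alone could also miss it.

Reference to averaged mastoids and subtract a 200 ms pre-cue baseline. Average over repetitions, draw separate traces for Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity would justify your plan. A sustained frontocentral negativity calls for the signed mean at Cz in that window, per person and repetition.

Run a Greenhouse–Geisser-corrected ANOVA on repetition, then subtract trial one from the average of trials two to six. For a negative wave, a positive answer means that it shrank.

Give the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from its collapsed map) their own scores, because novelty and familiarity change too. The slow-wave interpretation has limited evidence behind it, so check it against your maps and behaviour, and avoid treating it as a pure effort measure.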